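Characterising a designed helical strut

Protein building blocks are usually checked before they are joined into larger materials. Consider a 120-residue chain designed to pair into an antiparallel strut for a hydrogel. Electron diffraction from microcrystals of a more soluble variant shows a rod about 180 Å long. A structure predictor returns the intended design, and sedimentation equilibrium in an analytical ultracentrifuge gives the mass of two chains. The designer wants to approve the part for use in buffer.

Measure the dissolved strut's length and thickness before approving it. Sedimentation equilibrium reports mass regardless of shape, so it cannot separate a long pair of helices from two hairpins bundled together. Because these packings can be similarly stable, the lattice and the predictor may favour the same wrong one.

1. Determine masses for the original and the variant across a tenfold span of concentration. Solubilising changes can alter the assembly.

2. Record small-angle X-ray scattering directly after a size-exclusion column (SEC-SAXS), under conditions giving one dominant species.

3. Calculate the distance distribution, P(r), and take its maximum dimension as the length. Compare this with the crystal, allowing for unresolved residues. An unbroken helix covers about 1.5 Å per residue, so a highly helical strut measuring near 90 Å has probably doubled back.

4. Fit ln[qI(q)] = constant − q²Rc²/2 over the linear region with qRc below about 1.3. Here I is intensity, q = 4π sin(θ)/λ, 2θ is the scattering angle and λ is the wavelength. The cross-sectional radius Rc is typically 8–9 Å for two helices and 10–14 Å for four. This is the decisive comparison: a dimer of half length and four-helix thickness suggests two helices per chain.

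5. Fit complete candidate models to the entire curve. Look for χ² around 1–2 and patternless residuals, together with the correct mass and dimensions.

6. If hairpins are indicated, build and refit them. An extended antiparallel tetramer structure, if available, can be cut at its midpoint and adjacent helix ends joined by short loops, keeping the hydrophobic core.

7. Run replicate molecular dynamics alongside controls displaced in register by one to eight residues. A plausible model should hold together better than the controls.

The radius ranges are empirical and do not apply to mixtures or globular proteins. Similar-shaped registers or orientations need crosslinking or mutagenesis. Evidence for this failure is thin and its frequency unknown, so let the strut's own dimensions decide.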